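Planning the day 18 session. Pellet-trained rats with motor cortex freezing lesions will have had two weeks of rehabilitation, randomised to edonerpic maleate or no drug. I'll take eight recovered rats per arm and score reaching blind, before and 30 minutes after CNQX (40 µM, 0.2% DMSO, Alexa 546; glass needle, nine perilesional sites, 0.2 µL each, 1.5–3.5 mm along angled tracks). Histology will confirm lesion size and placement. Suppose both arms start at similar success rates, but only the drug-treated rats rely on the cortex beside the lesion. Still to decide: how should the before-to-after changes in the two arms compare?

The comparison turns on whether the tissue you silence is supporting the reach. CNQX blocks AMPA and kainate receptors, so it should impair rats that depend on perilesional cortex and largely spare those that recovered through other circuits.

Nine injections totalling 1.8 µL could disturb reaching by themselves. However, 0.2% DMSO is mild, the glass needle and 0.2 µL deposits limit injury, and both arms receive the same procedure. Nonspecific impairment would have to push both arms near the floor to hide the difference, which is unlikely. Local damage could add to the treated rats' deficit, but that would still reflect reliance on this cortex. You would need vehicle injections to attribute the drop specifically to receptor blockade.

Spread into striatum could also impair both arms, but angled tracks are shallower than their length suggests and the deposits are small. The Alexa 546 will reveal misplaced sites, although it only approximates CNQX spread.

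I would expect a clear fall in success at 30 minutes in the edonerpic rats, with little or no change in the no-drug rats. Test the difference between those changes directly, as the arm-by-time interaction. A larger fall with edonerpic would support perilesional cortex carrying the recovered skill in that arm.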